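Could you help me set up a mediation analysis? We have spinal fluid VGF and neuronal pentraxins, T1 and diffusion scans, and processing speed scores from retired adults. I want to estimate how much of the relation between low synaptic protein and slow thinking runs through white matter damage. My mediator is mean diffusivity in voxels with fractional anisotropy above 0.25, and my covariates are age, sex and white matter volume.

Run as it stands, your model could credit white matter damage with an effect of ventricle size. Enlarged ventricles may lower concentrations by dilution and raise diffusivity by fluid contamination, creating your first path despite that threshold and those covariates.

Begin by regressing ventricular volume on intracranial volume. Refit each protein's path to diffusivity with the standardized residual added, retaining the same people, and compare estimates and confidence intervals. Where the path holds, proceed with that covariate in both mediation equations. Where it weakens substantially, report that the pathway, though possibly real, cannot be disentangled from ventricular enlargement.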